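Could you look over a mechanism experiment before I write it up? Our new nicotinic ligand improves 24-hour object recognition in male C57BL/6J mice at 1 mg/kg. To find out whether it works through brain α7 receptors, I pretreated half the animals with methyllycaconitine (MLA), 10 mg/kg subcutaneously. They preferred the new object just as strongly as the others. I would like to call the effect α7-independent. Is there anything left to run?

Yes, because that result is inconclusive. MLA enters the brain poorly, and your dose may occupy only about 16% of α7 receptors there, leaving plenty for your ligand. Repeat the experiment with a blocker chosen by measured brain occupancy, such as NS-6740, which can reach roughly 98% at 10 mg/kg subcutaneously. Give it 10 minutes before your ligand, and include blocker-only and known-agonist controls. Findings differ between laboratories, so confirm occupancy by radioligand binding in separate, identically dosed mice. Surviving memory improvement counts against α7 only once blockade is verified.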